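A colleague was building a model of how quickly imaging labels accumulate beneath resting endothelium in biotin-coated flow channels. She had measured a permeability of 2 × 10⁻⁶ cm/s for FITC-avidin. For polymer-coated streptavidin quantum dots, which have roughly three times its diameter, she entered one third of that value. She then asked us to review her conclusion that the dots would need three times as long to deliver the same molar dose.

Most people would scale by diameter too, but that works only for tracers sharing a route. Avidin passes through junctions, while these dots appear to cross cell bodies, and their apparent permeability can be about four times avidin's. At equal concentrations, delivery time varies as 1/P, so her estimate could be roughly twelvefold too long. She should provisionally enter 8 × 10⁻⁶ cm/s, then measure the dots directly, since evidence across cells and coatings is thin. Before counting them as delivered, she should remove the cells and confirm that the signal remains.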